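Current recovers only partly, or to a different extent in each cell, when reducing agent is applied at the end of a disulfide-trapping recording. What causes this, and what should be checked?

Most often, part of the current loss was never due to the disulfide, or reduction has not finished. Rundown, accumulated desensitization and changing leak or access resistance all vary between cells and are worst at the end of a recording. Run the same protocol with buffer replacing the oxidant, and judge recovery against that time-matched control.

If current is still rising when you stop, reduction is incomplete. Try freshly made 10 mM DTT at pH 7.4 to 8 for five to ten minutes, following recovery to a plateau and measuring after washout. A buried bond may reduce only in one conformation, so also try DTT with activating pulses. TCEP at 1 to 5 mM works better at low pH, but reaches buried sites poorly, and its solution needs the pH readjusted.

A plateau below the control suggests irreversible oxidation. Peroxide can oxidize methionines and take cysteines to sulfinic or sulfonic acids, which DTT will not reverse. The signs are poorer recovery after longer exposure and often a DTT-resistant loss in wild type or a single mutant. One unpaired engineered cysteine can be enough, so normalizing to wild type can overstate the crosslink's effect. Lower the dose or shorten the application, or try 1 µM copper sulfate for about 40 seconds, which may link the pair without that loss. Check copper on wild type and both singles first, since it inhibits some channels directly.

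Cells may also start with different amounts of spontaneous crosslinking, particularly if some recover above baseline. Reduce first, wash, and use that current as the reference. If recovery fades during washout, the bond is probably reforming. Include about 0.1 mM EDTA in the wash, especially after copper phenanthroline.

The quickest comparison is a few prereduced cells each given mock, brief or full oxidation, followed by DTT to a plateau. Keep timing and flow identical, and repeat on wild type and both singles. If recovery remains ambiguous, compare initial modification rates and, for intersubunit pairs, check the crosslink on a nonreducing blot after blocking free thiols with NEM.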